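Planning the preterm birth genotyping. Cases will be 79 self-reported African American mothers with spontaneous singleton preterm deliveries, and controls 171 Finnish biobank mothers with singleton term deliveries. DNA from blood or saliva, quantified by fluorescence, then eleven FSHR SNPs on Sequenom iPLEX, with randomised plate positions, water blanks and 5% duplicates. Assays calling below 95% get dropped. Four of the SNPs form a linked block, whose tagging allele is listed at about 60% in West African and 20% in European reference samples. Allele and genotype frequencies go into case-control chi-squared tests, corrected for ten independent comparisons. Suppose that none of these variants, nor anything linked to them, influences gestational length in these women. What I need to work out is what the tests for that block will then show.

A chi-squared test asks whether allele frequencies differ between groups, whatever the cause. Here every case is African American and every control is Finnish, so any ancestry difference enters the test as an apparent effect on preterm birth. What matters is whether that difference is large enough to reach significance.

Taking African American ancestry as roughly 80% West African and 20% European gives an expected tagging allele frequency of about 52% in cases, against about 20% in controls. That is roughly 82 of 158 case chromosomes and 68 of 342 control chromosomes. The standard error of the difference is about 4.4 percentage points, so the corrected threshold of 0.005 requires a gap of about 12 points. The expected gap is 32. Plausible variation in admixture, or Finnish departure from the European reference, is very unlikely to close it.

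Differences in calling between blood and saliva DNA could also shift frequencies, but with call rates above 95% and concordant duplicates, the shift should be a few points at most. Those quality checks cannot remove the ancestry difference, because the genotypes behind it are correct.

The block will therefore almost certainly show a strong but spurious association. Rough expectations are an allelic odds ratio of 4.3, a chi-squared near 50 and a p value around 10^-12, easily surviving correction. Genotype tests will agree, with about 77% carriers among cases and 36% among controls, and the four linked SNPs will largely repeat one signal. Ancestry adjustment cannot rescue groups with essentially no ancestry overlap. Testing FSHR requires African American term controls from the same source population, with ancestry-informative markers to adjust for admixture.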